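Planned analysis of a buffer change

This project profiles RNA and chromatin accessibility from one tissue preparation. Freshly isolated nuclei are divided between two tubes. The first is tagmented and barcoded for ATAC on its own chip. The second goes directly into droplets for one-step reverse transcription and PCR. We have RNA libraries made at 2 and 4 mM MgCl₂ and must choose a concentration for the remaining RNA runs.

The usual approach is to choose magnesium by RNA yield, which can overlook damage to ATAC quality when tagmented nuclei share the reaction. There, carried-over Tn5 and adapters apparently lower the fraction of reads in peaks at 4 mM, warranting decoy DNA and an adapter blocker. Our RNA nuclei never encounter Tn5, however, and our ATAC nuclei never enter this mix. We will therefore proceed normally, without additives. We will downsample the RNA libraries to a common depth, compare UMIs and genes per nucleus, and adopt the better concentration.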